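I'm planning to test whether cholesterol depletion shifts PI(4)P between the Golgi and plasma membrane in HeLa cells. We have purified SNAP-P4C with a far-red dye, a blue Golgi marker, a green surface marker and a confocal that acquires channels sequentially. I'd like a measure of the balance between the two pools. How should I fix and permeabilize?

Bleed-through into the lipid channel should be minor with a far-red dye and sequential acquisition. The harder matter is choosing a preparation when the familiar advice about your target comes from another class of reagent. Restrictions found with one tool are easily repeated as facts about the molecule, and people then design around an obstacle they may not have.

You will read that PI(4)P requires digitonin for the Golgi and saponin for the plasma membrane. That describes antibodies. If you adopted it, your numerator and denominator would come from different cells, and variation between coverslips could pass for redistribution.

SNAP-P4C labels both pools, plus endosomes, in a single saponin preparation. The difference is unexplained, so follow the whole recipe, but because saponin acts through cholesterol, first confirm with an antibody to a cytosol-facing Golgi protein that depleted and control cells are permeabilized equally well.

Add 4% paraformaldehyde with 0.2% glutaraldehyde in PBS, prewarmed to 37°C, and leave for 20 minutes at room temperature. Rinse twice and quench for 20 minutes in 50 mM ammonium chloride. On ice, wash with 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2, then stain for 45–60 minutes in that buffer with 5% BSA, 0.5% saponin and 500 nM probe. Wash cold three times. Post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount. For each cell, divide background-subtracted mean Golgi intensity by surface intensity, and treat this as a relative index.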